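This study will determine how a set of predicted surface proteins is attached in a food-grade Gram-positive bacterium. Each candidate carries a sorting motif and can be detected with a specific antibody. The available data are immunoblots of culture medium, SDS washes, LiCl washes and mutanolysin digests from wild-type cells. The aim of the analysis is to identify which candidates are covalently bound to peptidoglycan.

Candidates found only in the digest will initially be classified as tightly wall-associated, because wash-resistant, digest-released protein can occur without any sortase. Each will then be compared, at equal cell equivalents and across all fractions, with the same protein in a strain lacking every sortase. Redistribution into the medium or either wash will be scored as sortase-dependent anchoring, even where wall signal persists. Unchanged candidates will remain unresolved. A covalent bond will be reported as demonstrated only when chemical analysis, such as mass spectrometry, identifies the peptidoglycan-linked peptide.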